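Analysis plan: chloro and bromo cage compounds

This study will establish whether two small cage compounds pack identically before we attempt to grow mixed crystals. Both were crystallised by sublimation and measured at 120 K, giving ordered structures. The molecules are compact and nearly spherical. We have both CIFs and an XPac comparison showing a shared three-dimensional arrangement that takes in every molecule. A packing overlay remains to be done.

We will use Mercury's Crystal Packing Similarity tool with its default 15-molecule cluster. That size can mislead for very elongated or flat molecules, because the cluster may occupy a single double layer and never sample the stacking. Such cases need 20 to 30 molecules. Ours are nearly spherical, so the nearest neighbours surround the central molecule in all directions, and the XPac construct skips nothing.

We will therefore allow molecular differences, keep tolerances of 20% and 20°, and view the overlay as usual. If all 15 match, we will report isostructurality with the RMSD.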